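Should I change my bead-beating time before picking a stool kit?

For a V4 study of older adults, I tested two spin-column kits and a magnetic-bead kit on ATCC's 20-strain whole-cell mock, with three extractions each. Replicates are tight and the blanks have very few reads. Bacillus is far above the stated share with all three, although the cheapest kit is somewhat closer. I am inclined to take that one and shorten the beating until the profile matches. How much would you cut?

Best answer: Leave the beating time alone, and do not pick a winner yet. With this particular product, Bacillus can reach roughly five times its nominal 6%, even when a method recovers other mocks well. Nobody has established why. Gentler lysis might improve the match while costing you tough-walled organisms in stool. Find out first whether this mock can judge your kits.

1. Get an independent whole-cell mock, such as Zymo's, ideally with gut organisms. Extract both mocks at least twice per kit, along with blanks and split stool from three or more people. Do not pool donors, as you need their differences for comparison.

2. Include matching DNA standards in the sequencing run. They test everything after extraction, but a good result still leaves both the kit and the cell preparation as suspects.

3. Work out expected reads by multiplying cell fraction by 16S copy number, then dividing by the sum across strains. Calculate observed/expected and Bray-Curtis on genera, since exact variants can exaggerate richness.

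4. Track down missing genera. Ordinary V4 primers largely miss Cutibacterium, and your classifier may leave Salmonella at family level.

5. Read the two mocks side by side, which is the decisive step. Aim for roughly 1.5-fold agreement for DNA and threefold for cells. If all kits recover the new mock but badly inflate ATCC's Bacillus, publish that observation and drop ATCC from the ranking. The cheap kit's lead then counts for nothing. If one kit misses both while others pass, distrust it. If everything misses, look at your common procedures.

6. Decide using the usable mock, contamination and ease of use. Make sure switching kits moves a donor's profile much less than switching donors does.

These numbers are provisional, so test Bacillus by qPCR and try a different lot if possible. Three kits can also agree and all be biased, and passing on stool will not qualify them for low-biomass swabs.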